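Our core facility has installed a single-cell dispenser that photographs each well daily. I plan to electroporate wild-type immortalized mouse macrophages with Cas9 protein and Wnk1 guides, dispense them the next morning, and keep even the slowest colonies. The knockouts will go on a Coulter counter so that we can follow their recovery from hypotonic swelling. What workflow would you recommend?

A colony reaches genotyping only if its genotype allows weeks of growth, and Wnk1 nulls appear to fail that test in immortalized macrophages with a working NLRP3 inflammasome. Without WNK1, cells lose more chloride and potassium, which favors NLRP3 activation and probably pyroptosis. Electroporation, early dispensing and keeping slow colonies all leave that pressure in place.

Run your workflow on a line deficient in ASC, NLRP3 or caspase-1. If you make that line yourself, first verify that LPS plus nigericin no longer releases IL-1β. Grow 30–40 Wnk1-edited colonies, budgeting for about a fifth to be null, and confirm them by sequence and immunoblot. Do not settle for heterozygotes, since one allele retains function. On the counter, compare nulls with sister control clones, and measure LDH release in parallel so that dying cells are not mistaken for poor volume regulators.

The evidence for this selection is limited, and the death itself is inferred. Editing both parents side by side would show whether it holds in your hands.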